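"No labelled ATP, so the enzyme is dead." That reading of an isotope exchange assay can be wrong. The label appears only if an amino-acid-activating enzyme also runs backwards, which a functional one may barely do. Trapping the forward product can reveal its activity.

The general point is that a detection method can fail on a requirement of its own while the activity is intact.

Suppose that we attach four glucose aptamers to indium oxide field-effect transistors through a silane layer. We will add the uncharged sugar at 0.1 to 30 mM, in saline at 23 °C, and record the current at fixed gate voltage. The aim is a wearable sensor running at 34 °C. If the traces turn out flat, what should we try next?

Separate what is wanted from what the detector requires.

| | Enzyme assay | Transistor |
|---|---|---|
| Wanted | Activation | Glucose binding |
| Also required | Reverse reaction | Probably DNA movement |
| Likely to be missed | One-way enzyme | Prefolded aptamer |
| Needless response | Rebuilding the construct | Replacing the sequences |

The remedies differ. A second assay is enough for the enzyme, but proving binding would still leave us without a sensor. We need conditions in which binding shows.

Cortisol aptamers on hydrogel electrochemical transistors can bind silently at one temperature and signal in opposite directions above and below it. Whether glucose aptamers on oxide do so needs checking. Repeat the titrations at 18, 25, 30, 34 and 37 °C, with triplicates and a nonbinding strand. If temperature is responsible, a dose response should emerge somewhere while the control stays flat. Advance sequences that respond reproducibly at 34 °C, upwards or downwards, and fit their signed calibration there in the intended fluid.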